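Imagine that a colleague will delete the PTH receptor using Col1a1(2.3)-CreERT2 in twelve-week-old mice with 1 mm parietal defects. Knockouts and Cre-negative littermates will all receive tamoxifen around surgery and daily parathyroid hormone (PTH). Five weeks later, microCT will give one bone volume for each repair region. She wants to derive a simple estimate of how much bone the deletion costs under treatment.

Each scan counts old bone, B, together with new bone on the outer surface, O, at the leading edge, E, and on the dural surface, D:

V = B + O + E + D.

With matched regions containing comparable old bone, subtracting the knockout mean from the control mean gives:

ΔV = ΔO + ΔE + ΔD.

The difference in scanned volume thus estimates the combined loss of new bone.

These terms need separate measurement when a driver misses a major bone-forming site, where a pooled scan can fail to show a real effect. Her driver, however, is Col1a1(2.3)-CreERT2, which reaches all three. Deleting the PTH receptor with it reduces new bone at every site under PTH, and microCT is known to detect that loss.

The ordinary comparison therefore answers her question. She should apply one region definition and threshold throughout, treat each mouse as one observation, and report the control mean minus the knockout mean with its 95% confidence interval.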